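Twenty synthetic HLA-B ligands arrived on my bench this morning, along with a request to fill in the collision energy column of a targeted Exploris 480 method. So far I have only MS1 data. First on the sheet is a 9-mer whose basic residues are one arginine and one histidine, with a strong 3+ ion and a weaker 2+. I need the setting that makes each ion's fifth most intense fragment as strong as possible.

I am pencilling in 16 for the 3+ and 26 for the 2+. Counting Arg, Lys and His, without the amino terminus, gives two. Only the 3+ exceeds that, and its extra proton probably makes cleavage easy.

My instinct says that fragment number five needs something like 23. But an ion like this can yield several abundant, specific fragments at half the default of 30, and more energy can break them down. Surviving precursor is acceptable.

The ten-unit spacing has little evidence behind it, so measurement decides. I will infuse the peptides without overlapping isolation windows and acquire five scans at every even NCE from 4 to 42, randomized, for each charge. Keeping fragments of three or more residues and nothing precursor-derived, I will average, rerank at each energy, and locate the peak in absolute fifth-place intensity. It must drop on both sides. A gain of at least 1.5-fold over NCE 30, with one-sided Welch's p below 0.05, counts as clear. LC-MS will then confirm the main charge and supply reference spectra.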